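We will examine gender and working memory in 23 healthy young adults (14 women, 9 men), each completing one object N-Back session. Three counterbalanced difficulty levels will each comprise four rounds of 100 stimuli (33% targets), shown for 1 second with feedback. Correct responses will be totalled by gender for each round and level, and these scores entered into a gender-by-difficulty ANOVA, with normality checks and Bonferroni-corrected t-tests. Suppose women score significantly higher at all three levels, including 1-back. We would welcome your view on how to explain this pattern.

The first thing to establish is what one score in the ANOVA represents. As described, correct responses are totalled by gender for each round and level, so each female score sums 14 people and each male score sums nine. Everyone receives the same number of stimuli, but the two totals have different maximum values, and that difference does not cancel.

If every participant made 90 correct responses in a round, the women would total 1,260 and the men 810. That is a 56% advantage with identical performance, and the same ratio applies if only target hits are counted. Men would need to be 56% more accurate per person just to draw level, which is impossible once the women exceed about 64% correct. An advantage even at 1-back, where healthy young adults are usually near ceiling, is just what headcount predicts.

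Unequal group sizes would be harmless enough with individual scores. Fourteen against nine limits power, but an ordinary analysis accommodates that imbalance without creating a consistent advantage for the larger group. The bias comes from summing.

The error term is also affected, because the four rounds become the replicates although they come from the same people. Variation between rounds omits the variation between individuals that a gender comparison requires. Dividing the totals by group size would remove the headcount bias but leave this problem, and neither normality checks nor Bonferroni correction repairs it.

The likeliest explanation is therefore that there are more women in the sample, and no cognitive or hormonal account is warranted. Each participant's proportion correct, or preferably d-prime from hits and false alarms, should be calculated at each level and analysed with gender as a between-subject factor and difficulty as a within-subject factor. The large, uniform advantage will probably disappear, and any remaining difference will be imprecisely estimated with 23 people.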